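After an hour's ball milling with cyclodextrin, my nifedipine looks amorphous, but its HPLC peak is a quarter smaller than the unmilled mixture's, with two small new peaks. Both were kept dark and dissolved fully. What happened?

Most likely the milling degraded some nifedipine. Darkness and complete dissolution argue against photolysis and poor extraction, while impact heating and amorphisation encourage reactions such as oxidation to its pyridine analogue. Degradants can absorb weakly at your wavelength, so small peaks may hide substantial loss, and a degraded powder can look just as amorphous as a good complex.

Compare the new peaks with the nitro and nitroso pyridine impurity standards. Mostly nitro suggests oxidation, whereas nitroso suggests stray light during handling. Also rinse and assay the jar and balls, since drug sticking there could explain part of the shortfall. If you use this batch, weigh doses by its assayed content.

Next time, mill at lower frequency in five-minute bursts with cooling pauses, ideally in zirconia under nitrogen. Pauses won't eliminate local heating at impacts, so assay at 10, 20 and 30 minutes and stop once it's amorphous. If degradation comes first, try cryomilling, kneading, spray-drying or freeze-drying, and assay that product too.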